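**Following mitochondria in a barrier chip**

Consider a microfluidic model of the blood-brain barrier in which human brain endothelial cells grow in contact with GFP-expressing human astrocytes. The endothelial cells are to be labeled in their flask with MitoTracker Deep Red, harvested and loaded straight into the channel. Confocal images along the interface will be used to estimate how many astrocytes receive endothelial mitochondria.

Move the labeling to the day before loading. Endothelial cells used straight after staining pass dye passively to astrocytes, and the resulting fluorescence imitates mitochondrial transfer. A day of washout virtually abolishes this staining while leaving donor mitochondria easy to see.

Treat the attached cells with 100 nM dye in complete medium for 20 minutes. Rinse generously with PBS and five times with medium, then **keep them in dye-free medium for about 24 hours**. Finally, rinse and harvest the cells, wash the pellet twice and load the chip.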